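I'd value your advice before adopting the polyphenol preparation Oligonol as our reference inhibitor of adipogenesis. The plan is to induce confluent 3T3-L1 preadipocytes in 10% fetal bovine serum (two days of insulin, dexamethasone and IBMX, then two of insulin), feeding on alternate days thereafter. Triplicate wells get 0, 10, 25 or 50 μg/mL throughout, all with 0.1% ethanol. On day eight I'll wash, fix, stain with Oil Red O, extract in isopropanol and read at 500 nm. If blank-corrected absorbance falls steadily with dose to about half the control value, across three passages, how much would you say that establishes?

Let's write the signal on the board as the number of cells in a well multiplied by the neutral lipid per cell. Either term could halve our absorbance, so we should first ask whether Oligonol could simply be killing cells.

For death alone to explain the result, we would need to lose roughly half of the lipid-storing cells at 50 μg/mL. Polyphenols can generate peroxide in medium and injure cells, but sparse cultures in little serum are the most vulnerable. We have a confluent monolayer that clears peroxide well, in 10% serum that binds much of the polyphenol. Killing on that scale seems unlikely, and it would usually show as gaps, rounded cells and debris at feeding. We might find somewhat fewer cells because Oligonol restrains the divisions that follow induction, but that clonal expansion is part of the 3T3-L1 differentiation programme, so suppressing it is a legitimate way to inhibit adipogenesis.

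Next, could the preparation distort the readout? Oxidised polyphenols are brownish and can absorb at 500 nm, but we wash before staining and extracting. Any residue should be small, and it would raise the reading with dose, so it could not produce our decline. Ethanol is low and matched throughout.

So a steady fall to half across three passages would establish that Oligonol reproducibly and dose-dependently reduces lipid accumulation during 3T3-L1 differentiation, with about 50% inhibition at 50 μg/mL. Inhibited adipogenesis is the likeliest reading, and with intact monolayers we can reasonably adopt it as the reference for this assay. A nuclear count in parallel wells would document that cheaply. Because we treat throughout and measure only lipid, we would not yet know which stage it acts on, and a specific claim that it blocks the differentiation programme would need markers such as PPARγ.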